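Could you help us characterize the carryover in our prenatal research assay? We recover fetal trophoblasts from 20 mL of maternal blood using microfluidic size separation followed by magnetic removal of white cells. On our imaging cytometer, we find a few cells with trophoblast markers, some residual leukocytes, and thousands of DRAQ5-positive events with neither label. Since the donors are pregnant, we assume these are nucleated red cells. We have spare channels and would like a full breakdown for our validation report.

I would use the first spare channel to look for bare nuclei. Your workflow selects objects in the same way as tumor cell enrichment by size and depletion, where free nuclei can be about half the background and far exceed erythroblasts. They are large enough to be collected, yet offer no cell surface antigens to beads or antibodies. A panel made only of lineage markers would leave them blank.

Begin with fluorescent concanavalin A, a lectin that recognizes mannose-containing glycans in the nuclear envelope. Whole cells can also bind it, so test a dilution series on intact blood cells and on nuclei you have isolated on purpose, and place the threshold between them. If your trophoblast stain requires permeabilization, try applying the lectin before fixation and verify the separation afterward.

Next, combine it with DRAQ5, your trophoblast markers, CD45/CD16, glycophorin A and CD41, saving brightfield images. Define background as all DNA-positive events without trophoblast markers.

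Within that background, count lectin-positive events as bare nuclei, CD45/CD16-positive events as leukocytes, and glycophorin A-positive events as erythroblasts. Megakaryocytes need both unbroken CD41 membrane staining and the right appearance, because spots of CD41 are merely attached platelets. Accept each assignment only when the other three stains are below threshold, and list the rest as unclassified.

For the report, divide each class count by 20 to obtain events per milliliter, and by the background total to obtain its share. Inspect the scored nuclei to make sure they lack cytoplasm, and put blood from healthy nonpregnant donors through the identical process. If the four classes cover much less than 90%, troubleshoot stains and gates before buying further antibodies.

These expectations rest on sparse evidence from outside pregnancy, and your donors may well have more erythroblasts. Your own counts will settle that. The lectin cannot tell you whether a nucleus is maternal or fetal, or whether processing released it.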